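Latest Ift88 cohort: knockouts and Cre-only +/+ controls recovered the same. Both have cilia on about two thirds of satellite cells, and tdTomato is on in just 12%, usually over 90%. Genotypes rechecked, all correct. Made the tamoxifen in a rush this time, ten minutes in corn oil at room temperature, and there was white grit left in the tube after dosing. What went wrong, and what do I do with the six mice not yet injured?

The tamoxifen almost certainly didn't dissolve. The grit was most of your dose, and with only 12% of cells recombined, your knockouts were essentially controls. This cohort tells you nothing about Ift88.

Hold off injuring the six and redose them, controls included:

- Make fresh tamoxifen at 20 mg/mL in corn oil, shaking at 37°C in the dark for several hours or overnight until completely clear.
- Give your usual full course, typically 75 to 100 mg/kg intraperitoneally daily for five days. Monitor weight and check that your animal protocol covers a second course.
- Keep your normal washout, ideally at least two weeks, so the drug clears and existing cilia are lost.

Before injury, check one knockout or a spare dosed alongside them. You want tdTomato back above 90% and cilia down to your usual knockout level. If you can't spare a mouse, check the uninjured contralateral TA at harvest. Should labeling stay low with a clear solution, try a new tamoxifen lot and check for leakage at the injection site.

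Record these six as a separate, twice-dosed cohort. In future, hold the tube up to the light before filling syringes, since crystals can return in the fridge.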